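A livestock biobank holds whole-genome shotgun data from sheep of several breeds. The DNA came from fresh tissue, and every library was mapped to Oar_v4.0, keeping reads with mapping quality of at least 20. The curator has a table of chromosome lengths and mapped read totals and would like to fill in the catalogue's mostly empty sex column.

**Question 1. What should the curator calculate, and what values should she expect?**

She should find each chromosome's read density (reads divided by length), then divide the X density by each autosomal density. Rx is the average of those 26 ratios, and its standard error is their standard deviation divided by √26. Although copy number predicts 1.0 and 0.5, this reference puts ewes about a quarter lower and rams about a sixth lower.

**Question 2. What would happen under the human thresholds of 0.80 and 0.60?**

She would get rams, hardly any ewes and a compact group of undetermined animals near 0.74. That group is the ewes. Its position alone suggests neither contamination nor mosaicism, and extra sequencing would not move it.

**Question 3. How should she make the calls?**

She should graph all values, check for two distinct peaks, locate them with k-means (k = 2) and set two limits in between. Reasonable first choices are XX when Rx − 1.96 × SE exceeds 0.65 and XY when Rx + 1.96 × SE is under 0.50, leaving others blank. Support for these limits is thin, so she should test them against existing catalogue entries.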